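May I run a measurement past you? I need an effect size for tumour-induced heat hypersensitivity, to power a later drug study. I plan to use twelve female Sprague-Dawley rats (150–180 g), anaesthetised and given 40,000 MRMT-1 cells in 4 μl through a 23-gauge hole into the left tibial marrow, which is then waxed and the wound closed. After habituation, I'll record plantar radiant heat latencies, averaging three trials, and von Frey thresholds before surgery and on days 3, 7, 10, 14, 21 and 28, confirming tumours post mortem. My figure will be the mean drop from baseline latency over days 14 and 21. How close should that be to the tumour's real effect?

A change from baseline includes everything that happens to the rat after that first measurement, so the operation is the first thing to weigh. Drilling and injecting the tibia can sensitise the limb, but a small, sealed hole usually causes mild effects that settle within about a week. To distort your figure, these would need to remain a substantial fraction of the tumour effect at two to three weeks, on plantar skin away from the wound. That is unlikely. Your day 3 and 7 readings provide a check, since surgical sensitivity should peak early and fade while tumour sensitivity builds.

Growth and repeated testing could also shift latencies. With habituation and a constant lamp setting and floor temperature, I would roughly expect drift of under a second, against a tumour effect of perhaps a few seconds. It would matter mainly if the heat response proved weak, and heat changes are less consistent than mechanical ones in this model. Recording the right paw would give you an inexpensive indication of drift.

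Finally, losing the worst-affected rats to humane endpoints could shrink the mean. Bone destruction can be advanced by day 21, so record any withdrawals, but this is chiefly a problem for day 28, which your figure excludes.

Your estimate should be reasonably close to the tumour's real effect and suitable for planning, with sampling error probably exceeding any surgical bias. With twelve rats, the 95% interval will be about 0.64 standard deviations of the individual changes on either side of the mean. Go ahead, and power the drug study on a conservative value from that interval, scaled to the partial reversal you want to detect. If the drug will be tested on a single day, use that day's variability, since averaging two days understates it.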